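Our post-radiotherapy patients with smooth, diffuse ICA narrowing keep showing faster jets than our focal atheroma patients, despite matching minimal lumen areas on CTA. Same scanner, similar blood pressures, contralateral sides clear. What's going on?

My best bet is lesion length. In stenoses of 50% or more, once a lesion is longer than about 7 mm, extra length tends to raise PSV at the same minimal area. One possible reason is that the slow layer along the wall thickens and the core, which PSV reads, accelerates to carry the same flow. The effect doesn't hold everywhere, so check it in your own patients.

Two measurement effects could add to this:

- Calcium blooming can make atheromatous lumens look smaller on CTA, so your matched focal cases may really be wider. Remeasure with wide windows, or compare only noncalcified lesions.
- A short, eccentric jet is easier to miss or lose in shadow. Walk the gate through and just beyond the throat, at 60 degrees or less.

The quickest test is to measure the entire narrowing on the existing CTAs, in the view where it looks longest. Leave out near-occlusions, regress PSV on length divided by minimal area, then add radiotherapy status. If that ratio absorbs the group difference, and length also matters within each group, geometry is the likely explanation. Velocity climbing along a segment of constant calibre would support it.

If the gap remains, compare distal ICA volume flow and check the vertebrals, since radiation damage there can increase carotid flow. Meanwhile, record lesion length and grade these patients with CTA alongside duplex, because standard velocity thresholds may overcall them.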